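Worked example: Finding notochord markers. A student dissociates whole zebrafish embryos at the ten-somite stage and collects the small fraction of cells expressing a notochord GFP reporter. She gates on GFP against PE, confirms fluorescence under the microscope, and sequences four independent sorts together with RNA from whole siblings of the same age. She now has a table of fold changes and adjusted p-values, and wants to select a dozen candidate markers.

Most people would rank the significant genes by enrichment and start at the top, and here that is the right approach.

Such a ranking can mislead when rare cells come from whole larvae with differentiated digestive organs. Pancreatic cells may then enter the gate through autofluorescence or weak reporter activity, and look fluorescent under the microscope. Their enzyme transcripts are so abundant and exclusive that they can push true markers far down the list. A ten-somite embryo, however, is only about fourteen hours old. It has no differentiated exocrine pancreas, so that source of RNA does not exist.

The student should therefore keep genes consistently enriched across her four sorts and order them by fold change. She should flag likely dissociation responses, such as fos and heat-shock genes, since her reference embryos were not dissociated. Established notochord genes such as tbxta and shha serve as ordinary positive controls. She can then take the twelve strongest unfamiliar candidates and examine them by whole-mount in situ hybridization at the same stage.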